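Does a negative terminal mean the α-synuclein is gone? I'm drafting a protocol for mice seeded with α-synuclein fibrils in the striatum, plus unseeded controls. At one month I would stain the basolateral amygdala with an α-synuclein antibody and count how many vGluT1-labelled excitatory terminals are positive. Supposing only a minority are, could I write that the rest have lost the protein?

No. In that region of mice a month after striatal seeding, the antibody Syn1 detects roughly 25% of vGluT1 terminals and Syn9027 roughly 75%, although their mean intensities fall similarly. The explanation hasn't been pinned down.

Run both on adjacent sections in one batch, selecting terminals by vGluT1 only. Divide each background-subtracted intensity by that antibody's control mean, then apply several shared cutoffs above background to see whether scoring creates the gap. Publish intensity and positive fraction for each antibody, and describe negative terminals as below that antibody's cutoff.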